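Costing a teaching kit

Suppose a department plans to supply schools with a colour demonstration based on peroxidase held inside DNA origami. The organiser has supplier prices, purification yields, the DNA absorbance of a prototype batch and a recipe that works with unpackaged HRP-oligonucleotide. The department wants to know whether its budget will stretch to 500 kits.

Absorbance arises from DNA, occupied or empty, whereas cost depends on activity per structure. Open tubes at pH 5 may manage a fifth of the free conjugate's rate with o-phenylenediamine, and less with TMB. Well-loaded closed cages may multiply ABTS turnover nearly tenfold at pH 7.5. Because findings disagree without an established explanation, test the prototype before pricing it. In the kit's buffer and substrate, divide its initial rate per mole by the free conjugate's to obtain r. Divide the recipe's enzyme amount by r, and cost that much origami, allowing for purification losses.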